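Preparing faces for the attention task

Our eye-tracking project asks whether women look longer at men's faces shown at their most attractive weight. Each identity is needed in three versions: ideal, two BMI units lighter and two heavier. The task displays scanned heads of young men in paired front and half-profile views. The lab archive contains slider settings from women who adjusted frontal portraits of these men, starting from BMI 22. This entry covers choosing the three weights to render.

1. Set the provisional ideal from two-view 3D data, even if other raters supplied them. If only the portrait archive is available, add about 1.4 BMI units to its mean. This step matters most, because format moves the optimum much more than a change of raters or prototype faces does. Copying the archive value could leave the "heavier" version closer to the preferred weight than the "ideal" one, spoiling the gaze comparison.

2. Make separate fat and muscle continua, since BMI mixes the two and they affect perceived masculinity differently. Rank faces on each component, controlling for age, height and the other component, and average about ten at each extreme. Render fifteen steps across ±4 units using new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype).

3. Pilot portraits and scans on the same women in randomized blocks. Average their scan-minus-portrait differences to replace the borrowed 1.4 with our own value. Include front-only scans if you need to distinguish viewpoint from rendering.

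4. Compare each format's mean with 22 before combining anything. Portraits can pull a pooled mean toward leanness even when nobody tends to slim the scans.

5. Examine instruction effects within each format, and test their interaction with format. Asking about a short-term partner may raise chosen muscle by around half a unit relative to a long-term partner. Such a contrast can carry across formats while absolute settings do not.

6. Verify any mean near the slider's center, because indifference lands there too. Plot single trials, confirm that the changes are visible, or shift the range. Then render the confirmed 3D optimum and versions two units either side.

Keep the pilot even when time is short. The default correction has narrow support, from young white male faces, and its cause is unresolved. Neither display is established as closer to real life.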